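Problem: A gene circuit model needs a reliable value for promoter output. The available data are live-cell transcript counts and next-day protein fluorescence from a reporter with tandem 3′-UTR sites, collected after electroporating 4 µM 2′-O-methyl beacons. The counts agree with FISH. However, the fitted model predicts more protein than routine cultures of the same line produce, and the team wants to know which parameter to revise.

Check the inputs before refitting. Micromolar beacon loading can elevate both target mRNA and protein in some lines, and FISH simply counts the elevated pool too.

Titrate from 0.05 to 5 µM and find where matched spots divided by FISH spots levels off at five hours. Separately, compare quantitative RT-PCR and flow cytometry with cells pulsed without probe, at your readout time and 24 hours. Collect new inputs at the lowest plateau dose that leaves expression unaltered, starting near 0.4-0.8 µM and confirming this for your line. Then refit the model.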